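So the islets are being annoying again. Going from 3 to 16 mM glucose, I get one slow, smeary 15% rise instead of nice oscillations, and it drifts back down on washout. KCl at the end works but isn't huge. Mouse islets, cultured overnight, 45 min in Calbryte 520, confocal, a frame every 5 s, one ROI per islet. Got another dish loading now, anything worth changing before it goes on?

Yes, check the temperature first. You want 35 to 37 °C measured in the chamber with the perfusion running, because cool islets often give just this sort of sluggish rise. Your acquisition could also be hiding oscillations, and the modest KCl response suggests a high baseline or poor loading.

For this dish:

- Wash and rest it in 3 mM glucose for 20 to 30 minutes, warm. Islets coming from 11 mM culture medium may still be active, which shrinks ΔF/F.
- Pick small or medium islets without dark centres, and focus one or two cell layers in from the coverslip. AM dyes mostly load the outside, so an equatorial section includes a lot of unloaded core.
- Image at 1 to 2 frames per second, with low laser power and a wider pinhole. Five second sampling catches slow oscillations but can miss fast bursts.
- Step to 10 or 11 mM glucose and hold for 20 to 30 minutes. At 16 mM, healthy mouse islets often sit on a plateau, and the first phase can last several minutes before oscillations appear.
- Finish with 3 mM glucose, then 30 mM KCl, checking that solutions exchange within about a minute. Slow exchange smears everything.

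Afterwards, subtract background and draw ROIs on individual cells, leaving out those that are bright throughout and never respond. Try that on your last recording while this dish rests. If single cells show large rises, averaging was diluting the signal.

If KCl is strong in single cells but glucose stays weak at 37 °C, suspect islet health and try another day of recovery or a fresh isolation. If both are weak and the cells are dim, load the next batch with about 5 µM dye and 0.02% Pluronic for 60 to 90 minutes. The reversal on washout is encouraging, since it suggests they are sensing glucose.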